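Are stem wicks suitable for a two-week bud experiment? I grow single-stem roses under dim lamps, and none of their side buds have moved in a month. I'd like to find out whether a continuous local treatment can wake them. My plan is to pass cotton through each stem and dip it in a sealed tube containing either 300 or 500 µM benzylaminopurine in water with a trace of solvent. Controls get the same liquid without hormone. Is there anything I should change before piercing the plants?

Best answer: Your wicks are suitable, so go ahead. The time to abandon them is when you are feeding concentrated sugar. At roughly 300 mM and up, it can crystallize along the cotton even with protection against drying, and you no longer know how much reaches the plant. Those solutions are better supplied by immersing a cut leaf rachis.

Your numbers look similar, but they are micromolar. A 300 µM solution has a thousandth of that molar concentration, and your tubes contain no sugar to build up on the fibers. Wicks are an established way to give rose buds benzylaminopurine at 50–500 µM, so cutting back a leaf would gain you nothing.

Make a 0.5 mm hole about 5 mm below the target node, draw the cotton through, and keep it dipped in the solution and shielded from drying. Pierce and thread the solvent controls in just the same way. Refill as necessary over the two weeks, then compare the proportion of target buds growing at each dose with the controls.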